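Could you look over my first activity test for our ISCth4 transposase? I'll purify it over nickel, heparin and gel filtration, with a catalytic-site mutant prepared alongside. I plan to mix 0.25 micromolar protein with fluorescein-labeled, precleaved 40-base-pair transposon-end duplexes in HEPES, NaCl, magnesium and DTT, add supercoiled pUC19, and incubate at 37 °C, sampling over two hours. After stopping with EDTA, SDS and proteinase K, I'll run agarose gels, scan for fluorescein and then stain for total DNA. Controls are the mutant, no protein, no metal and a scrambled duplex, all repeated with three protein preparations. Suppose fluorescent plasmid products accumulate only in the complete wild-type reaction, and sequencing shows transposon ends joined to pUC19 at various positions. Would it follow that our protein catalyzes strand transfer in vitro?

The first question is whether enough product could form to be seen. The DNA concentrations are unstated, but a few hundred nanograms of pUC19 in 20 microliters would be roughly 10 nanomolar. Protein at 250 nanomolar supplies at most 125 nanomolar dimer, so even a modest active fraction could modify much of that target without turning over. Converting a tenth would give about 20 femtomoles of labeled product, which is within reach of a good fluorescence scanner. Slow assembly, aggregation at 37 °C or sequestration on plasmid DNA could reduce the yield, but these would cause a false negative and could not explain the proposed positive result.

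A second risk is that fluorescent duplex merely travels with the plasmid. EDTA, SDS and proteinase K should dismantle protein bridges, and a free 40-base-pair duplex runs far ahead of a 2.7-kilobase plasmid. Scanning before staining also prevents the much stronger total DNA signal from bleeding into the fluorescein channel.

Contaminating enzymes deserve consideration because even a trace of nuclease could nick much of the plasmid over two hours. Nicking alone would not attach a label, however, and a host ligase would lack its ATP or NAD cofactor. Any carried-over activity would also have to be absent from the mutant preparations and distinguish transposon ends from scrambled DNA. Similarly, sequencing library preparation can create occasional chimeras, but it cannot account for fluorescent products already present on the gel. Junctions at the transposon tip, distributed across the plasmid, are what strand transfer predicts.

None of these risks seriously threatens the interpretation, so the experiment should go ahead as planned. The stated results would show, with high confidence, that the protein catalyzes strand transfer of precleaved ends in vitro. Whether it also cleaves donor DNA or inserts two ends in a concerted reaction is a separate question that this conclusion does not depend on.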